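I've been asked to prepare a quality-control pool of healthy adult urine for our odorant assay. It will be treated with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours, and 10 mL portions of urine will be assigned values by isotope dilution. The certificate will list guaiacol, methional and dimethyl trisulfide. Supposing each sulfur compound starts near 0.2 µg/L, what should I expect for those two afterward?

All I have in hand for this forecast is a starting level and two structures, yet the thing being treated is a whole biological fluid. A structure tells me whether a molecule could come from the one reaction I have in mind. It can't tell me what else in an uncharacterized mixture might yield that molecule overnight, so a forecast made this way can fall well short.

Here I'd allow for a big rise in guaiacol, a phenol, and leave the sulfur compounds at 0.2 µg/L because neither has an obvious conjugation site. I'd then add too little labeled standard, and the certificate would rest on extrapolation.

In fact, this treatment raises methional about elevenfold and dimethyl trisulfide about sixteenfold. I couldn't have deduced that, and the precursors are unidentified. So I should expect roughly 2 and 3 µg/L, and choose spikes from measured release, whatever the functional groups suggest.

For 10 mL of urine, that means 22 ng of labeled methional and 32 ng of labeled trisulfide, added after incubation. The factors rest on few donors, so I'll pilot the pool against calibrators spanning analyte-to-standard ratios of 1:5 to 5:1, and move each spike toward 1:1 before assigning values.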